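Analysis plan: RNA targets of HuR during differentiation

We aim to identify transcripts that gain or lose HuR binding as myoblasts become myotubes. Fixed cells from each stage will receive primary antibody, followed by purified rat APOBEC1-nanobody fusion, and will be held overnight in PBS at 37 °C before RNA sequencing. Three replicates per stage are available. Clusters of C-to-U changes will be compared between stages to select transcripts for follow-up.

The overnight step uses PBS, which contains about 140 mM NaCl. The purified fusion can lose detectable activity at only 75 mM, so we would risk comparing background with background and concluding that binding never changes. We therefore amend the procedure.

1. We will first assay our enzyme on a test RNA at 20, 50, 75 and 150 mM NaCl, because the limit comes from one construct and other laboratories' findings are mixed. Around a quarter conversion in low salt will count as success.
2. We will bind the fusion, titrated around 1 µg/mL, and wash in PBS on ice, which reversibly suppresses editing.
3. We will rinse twice in cold 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 20 mM NaCl, then incubate in that buffer overnight at 37 °C. Room temperature is not a substitute.
4. We will retain clusters shared by three replicates and subtract those in buffer-only controls.

Stages will be compared only once AU-rich sites show enrichment over a control lacking primary antibody.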